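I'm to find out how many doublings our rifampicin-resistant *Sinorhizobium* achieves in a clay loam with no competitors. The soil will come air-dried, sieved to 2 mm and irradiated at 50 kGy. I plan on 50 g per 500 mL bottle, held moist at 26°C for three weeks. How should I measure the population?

"No competitors" rests on a treatment having worked completely, and a long incubation follows. Shutting something down often leaves a trace, and anything that accumulates or amplifies the trace can make it look like the real signal. I think of yeast colony blots, where a strong secretor can stain fully without its inducer, probably because leaked protein builds up and the stain saturates.

My leak would be cells that outlast the radiation, and my amplifier three weeks of feeding on dead biomass. Ten per gram, doubling twice daily, would pass a million in nine days. Counting everything would overstate the doublings, even while survivors might be holding my strain back.

So I can't assume 50 kGy sterilizes this soil. *Deinococcus* can survive such doses in dried soil, though I don't know how often. I'll first rewet and incubate samples, plate at intervals, and keep the plates a week or more. Any growth means autoclaving all bottles, moist, for 20 minutes at 123°C, then retesting. At each sampling I'll plate inoculated and matched uninoculated bottles with and without rifampicin, checking that control soil yields nothing. Doublings will be log2 of the confirmed final count over the day-zero count, both per gram of dry soil.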